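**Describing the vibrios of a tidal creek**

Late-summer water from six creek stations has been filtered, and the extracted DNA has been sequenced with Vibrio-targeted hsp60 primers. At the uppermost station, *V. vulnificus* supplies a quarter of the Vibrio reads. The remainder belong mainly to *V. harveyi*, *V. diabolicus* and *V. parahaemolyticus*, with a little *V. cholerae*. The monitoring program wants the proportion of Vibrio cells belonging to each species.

Treat the *V. vulnificus* and *V. cholerae* read shares as probable overestimates. A quarter of the reads may represent only about half that share of cells, although inflation lessens where efficient amplifiers dominate. Both species carry hsp60 on each of their two chromosomes. Primer affinity may matter too, so halving their counts does not calibrate the assay.

To estimate cell shares, follow these steps.

1. Remove off-target reads, starting with a requirement of 90% identity to a Vibrio reference.
2. Classify against genome-derived references that include both copies, and sum the copies within species.
3. Carry even and uneven mixtures of counted cells of the main species through extraction, PCR and sequencing.
4. Calculate each efficiency from the even mixture as e = read share / cell share.
5. Convert creek read shares r using p_i = (r_i/e_i) / Σ(r_j/e_j). For uncalibrated species, try several efficiencies and report an interval.
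6. Judge uncertainty by how closely this correction recovers the uneven mixtures.

The expected inflation rests on limited evidence. Other primers, strains or cycling conditions could alter or reverse it, which your own mixtures will help reveal.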